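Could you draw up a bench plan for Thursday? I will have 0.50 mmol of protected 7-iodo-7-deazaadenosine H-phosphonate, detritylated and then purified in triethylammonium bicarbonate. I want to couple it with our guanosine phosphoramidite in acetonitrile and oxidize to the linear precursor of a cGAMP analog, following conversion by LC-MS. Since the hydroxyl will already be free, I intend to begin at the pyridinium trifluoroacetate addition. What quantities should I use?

Begin one stage earlier, with dichloroacetic acid and pyridine. I know there is no DMT left to remove, but your triethylammonium salt dissolves badly in acetonitrile and gives little coupling if used directly. Raising the pyridinium trifluoroacetate charge or changing to ethylthiotetrazole does not save it. The acid it saw during detritylation no longer counts after the bicarbonate purification.

Freshly treated material dissolves better, which is the likely reason it couples usefully. Here is the plan at your scale.

1. Dissolve the 0.50 mmol of salt in 6 mL of dichloromethane.
2. Add 90 µL of water (10 equivalents), then about 6.2 mL of 6% v/v dichloroacetic acid in dichloromethane (about 9 equivalents). Stir for 10 minutes.
3. Quench with about 0.73 mL of pyridine (about 18 equivalents) and evaporate.
4. Co-evaporate three times with anhydrous acetonitrile, since any remaining water will consume amidite. Do not wash or chromatograph the residue. Everything in that flask goes into the coupling.
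5. Add about 1.25 mL of anhydrous acetonitrile, giving roughly 0.4 M, and confirm that the residue dissolves.
6. Add 0.65 mmol of guanosine phosphoramidite (1.3 equivalents) in about 3.75 mL of anhydrous acetonitrile. This brings the H-phosphonate to around 0.1 M. Stir for 10 minutes at room temperature. Leave the pyridinium trifluoroacetate on the shelf, because this mixture needs no added activator.
7. Add 1.5 mmol of tert-butyl hydroperoxide (3 equivalents) and stir for 30 minutes.
8. Pull your LC-MS aliquot and carry the dimer into the rest of your normal sequence.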